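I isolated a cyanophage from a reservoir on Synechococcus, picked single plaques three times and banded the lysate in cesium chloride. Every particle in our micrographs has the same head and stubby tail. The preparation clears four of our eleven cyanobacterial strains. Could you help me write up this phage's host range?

Clearing records the activity of everything in your tube. Two unrelated phages can look alike, band together and recur together in single plaques, although nobody knows how often. For now, write that the stock cleared four strains and may contain several phages.

Sequence nuclease-treated particles from that tube, assemble all clean reads de novo and inspect every viral contig. If one deeply covered genome explains essentially all viral reads, report one phage. If several appear, screen fresh plaques by genome-specific PCR. Propagate and resequence those carrying one marker, or report co-occurring phages if the markers stay together.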